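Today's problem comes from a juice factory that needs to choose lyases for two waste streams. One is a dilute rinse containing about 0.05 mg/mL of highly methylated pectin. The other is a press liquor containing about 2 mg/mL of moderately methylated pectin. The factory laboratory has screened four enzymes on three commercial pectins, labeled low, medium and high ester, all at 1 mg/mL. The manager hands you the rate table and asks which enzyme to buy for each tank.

You will be tempted to match each tank to an ester label and buy that column's winner. But that assumes methylation explains the columns. Commercial pectins also vary in chain length, which can predict lyase activity more strongly. An enzyme that excels on a fragmented high-ester powder may disappoint on long fruit pectin.

So run the powders and both streams' pectins through size-exclusion chromatography against pullulan. Verify methylation from the molar ratio of saponification-released methanol to galacturonic acid. Then choose three substrates of similarly high number-average molecular weight, near 0, 55 and 80% methylation. Size sensitivity differs between enzymes, so you cannot borrow one correction for all four.

Notice also that neither tank runs at the screening concentration. Methylation commonly shifts Km much more than Vmax, allowing preferences to fade or flip between tanks. Measure each enzyme from 0.01 to 2 mg/mL on your matched set, and fit v = Vmax·S/(Km + S). Rank the candidates at each tank's concentration and nearest methylation. Well below Km, Vmax/Km decides, while near saturation, Vmax does. Confirm your choices in the real streams before ordering.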